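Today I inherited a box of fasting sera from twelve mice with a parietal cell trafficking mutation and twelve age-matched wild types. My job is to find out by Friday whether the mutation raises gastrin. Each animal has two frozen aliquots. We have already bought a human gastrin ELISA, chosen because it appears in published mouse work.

Ordinarily I'd check the curve, spike recovery and dilution linearity, then compare genotypes. But all three could look fine while the kit misses raised mouse gastrin. Evidence of such misses is sparse, yet publication doesn't rule them out.

So I'll keep those checks and also request serum from several acid-deficient mice with confirmed high gastrin, plus their normal littermates. I'll read their wells first. If the expected gap is missing or badly shrunken, I can't interpret a null in our mutants, and the second aliquots go to a radioimmunoassay validated in mice.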